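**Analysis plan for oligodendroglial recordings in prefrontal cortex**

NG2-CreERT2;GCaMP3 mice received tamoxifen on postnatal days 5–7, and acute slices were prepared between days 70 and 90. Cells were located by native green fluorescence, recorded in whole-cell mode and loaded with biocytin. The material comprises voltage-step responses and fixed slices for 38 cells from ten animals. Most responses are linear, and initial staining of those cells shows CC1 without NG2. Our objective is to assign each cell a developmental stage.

The natural first move is to count every linear, CC1+/NG2− adult cell as mature. However, differentiating cells share that profile, and declining GCaMP3 brightness tends to hide myelinating cells during targeting. Our default designation will therefore be "differentiating (putatively premyelinating)," regardless of animal age, with fluorescence-based selection stated.

Remaining slices will be stained for myelin basic protein (MBP) alongside CC1 and NG2, using 1% Triton and four nights in primary antibody. Negative calls will require labeled neighboring myelin at the cell's depth. To avoid false overlap, we will score individual confocal planes about 0.3 µm apart.

Continuity between filled processes and MBP+ sheaths will define myelinating cells. Ramified, MBP-negative branches will confirm the default designation. Precursors will be identified by NG2 without CC1, rectification and sodium currents.

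Because support for the dimming is qualitative, we will check whether anti-GFP exposes additional myelinating cells in fixed sections. Stage frequencies among recordings will not be presented as frequencies in the tissue.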